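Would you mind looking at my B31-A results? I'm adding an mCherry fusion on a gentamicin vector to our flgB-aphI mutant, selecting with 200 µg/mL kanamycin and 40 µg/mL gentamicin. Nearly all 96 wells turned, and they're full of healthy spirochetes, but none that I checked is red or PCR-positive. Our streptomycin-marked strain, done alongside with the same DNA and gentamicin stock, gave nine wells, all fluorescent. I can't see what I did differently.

I doubt you did anything differently. Your mutant is most likely growing in gentamicin without the vector, so the wells are full of untransformed parent. The nine fluorescent wells from the other strain show that the DNA and drug stock are good. I'd consider these causes, in order:

1. Most likely, it's the flgB-aphI cassette. It can raise the gentamicin MIC roughly fourfold, enough for growth at 40 µg/mL, possibly because the enzyme acts weakly on gentamicin too. The streptomycin marker gives no such protection. Keep kanamycin at 200 µg/mL and raise gentamicin to at least 80, which aacC1 cells tolerate easily.
2. The mutant may already carry aacC1 from an earlier construction or a mix-up, or have acquired spontaneous resistance. Check its history and go back to an early, verified stock.
3. If the two strains had separate batches of selection medium, gentamicin could have been left out of one. Kanamycin alone would give exactly this plate, and fresh medium would fix it.

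The dose you need may vary with strain and medium, so titrate first, which also tells these causes apart. Inoculate the untransformed mutant and plain B31-A at about 10^5 cells/mL into 0, 20, 40, 80, 160 and 320 µg/mL gentamicin, in duplicate and without kanamycin. Include an unrelated aphI strain if you have one, plus one of your fluorescent clones, and count by darkfield over a week. Meanwhile, PCR the parent for aacC1.

If both aphI strains tolerate more than B31-A, the cassette is implicated. If only yours does, suspect its history. If it dies at 40, suspect the original medium.

Retransform at about twice the lowest dose that stops the parent, probably 160 µg/mL, provided the fluorescent clone grows well there. That margin isn't guaranteed over a long selection, so include a no-DNA plate at the same cell density, and confirm clones by PCR. If no dose separates them, move the fusion to an aadA vector such as pKFSS1 and select with 50 to 100 µg/mL streptomycin. You could also introduce the gentamicin vector first and remake the mutation afterwards, since aacC1 doesn't protect against kanamycin.

I wouldn't screen more of these wells as they are, since any real transformants will be heavily outnumbered. You could try rescuing some by passaging at the higher dose beside the parent.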